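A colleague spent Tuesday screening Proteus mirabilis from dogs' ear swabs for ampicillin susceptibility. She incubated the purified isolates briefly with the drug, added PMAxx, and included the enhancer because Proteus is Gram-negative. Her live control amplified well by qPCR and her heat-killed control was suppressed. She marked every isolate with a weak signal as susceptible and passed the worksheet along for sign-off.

Those calls should be changed to indeterminate. The worksheet lacks the decisive control, a known resistant strain exposed to ampicillin. In E. coli, that drug combined with enhancer can let dye suppress resistant cells as thoroughly as heat-killed ones. Unexposed cells tolerate enhancer, so her controls would look fine either way.

She should test resistant and susceptible Proteus references, with and without ampicillin, using no dye, PMAxx alone, and PMAxx plus enhancer, alongside heat-killed and no-template controls. For each, she should calculate ΔCt as dyed Ct minus undyed Ct. An acceptable condition keeps the exposed resistant reference near the live value while clearly raising the susceptible reference's ΔCt. She can then repeat the isolates, requiring both exposed references to pass each time.

Dye alone is the likelier choice, but any further drug needs its own comparison. With tetracycline, for instance, susceptible E. coli can appear resistant unless enhancer is added. Evidence is sparse even for E. coli, and these conditions are unestablished in Proteus, so sign-off should await broth microdilution.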